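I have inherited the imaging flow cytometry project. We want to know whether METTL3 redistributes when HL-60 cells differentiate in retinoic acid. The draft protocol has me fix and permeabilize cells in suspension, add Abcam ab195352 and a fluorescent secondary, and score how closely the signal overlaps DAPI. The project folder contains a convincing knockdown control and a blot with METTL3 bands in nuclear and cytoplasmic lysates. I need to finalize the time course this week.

For overlap to fall reliably, protein outside the nucleus has to light up. Does anything in the folder show that it will? The knockdown tells me that the signal is specific. The blot tells me that denatured protein is recognized. Neither tests cytoplasmic detection in fixed cells, and that is exactly where ab195352 falls short. This instrument still reads immunofluorescence, so I could collect thousands of apparently nuclear cells while missing a real shift. Gating would not rescue that.

First, then, I will switch to Proteintech 15073-1-AP, which stains both pools. I will run dilutions on normal and METTL3-depleted cells and keep the one with the clearest difference in both compartments. Otherwise I might count background as protein.

Second, I need a sample with METTL3 in its cytoplasm. I can try breast cancer cells given 5 mM aspirin plus 3 mM nicotinamide for 24 hours, without assuming that HL-60 responds likewise.

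Third, I will split every harvest, including that control, and blot total, nuclear and cytoplasmic lysates with purity markers. The Abcam vial can do that job. These blots are also my fallback if the order is delayed.

Fourth, if I can express tagged METTL3 in depleted HL-60 cells, I will check that anti-tag and anti-METTL3 signals shift together after suspension fixation.

Finally, once the positive control shows cytoplasmic staining, I will export both compartment means, subtract their respective backgrounds, and divide nuclear by cytoplasmic signal for each cell. I will plot all three quantities. I need agreement with the blots in direction only. Flat cytoplasmic staining beside a growing band in clean cytoplasmic fractions would send me back to the antibody.

The evidence behind this choice comes from just one lab, so I must establish it for our cells and our lot.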